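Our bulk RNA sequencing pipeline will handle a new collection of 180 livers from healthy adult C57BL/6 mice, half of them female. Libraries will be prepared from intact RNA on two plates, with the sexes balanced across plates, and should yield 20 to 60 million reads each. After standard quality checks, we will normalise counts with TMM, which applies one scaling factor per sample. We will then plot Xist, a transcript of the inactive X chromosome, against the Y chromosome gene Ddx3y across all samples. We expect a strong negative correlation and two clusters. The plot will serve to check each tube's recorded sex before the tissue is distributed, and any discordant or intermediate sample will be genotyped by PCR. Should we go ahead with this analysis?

Xist and Ddx3y suit adult mouse liver well. Xist is expressed in female somatic cells and is essentially silent in males, while Ddx3y is broadly expressed and absent from females. Xist is also polyadenylated, so either poly(A) selection or ribosomal depletion will capture it from intact RNA. Even at just ten counts per million, a marker would give about 200 reads in your shallowest library, making a chance zero implausible.

TMM deserves a moment's thought, because it needs most genes to be similarly expressed across samples, and mouse liver differs markedly between the sexes. However, the strongly sex-biased genes are a minority, and TMM trims extreme ratios before calculating its factor. Suppose a factor were nevertheless wrong by twofold. Both markers in that sample would move by about one log2 unit, with their ratio unchanged. That could neither turn a male into a female nor manufacture a separation of hundreds of reads against almost none.

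Stray reads could blur the clusters a little. Ddx3y has an X-linked relative, Ddx3x, but they differ enough at the nucleotide level for ordinary alignment to separate them. Index hopping at one percent would leave the wrong marker around a hundredfold below its usual level, and balancing the sexes keeps plate effects from masquerading as sex. Substantial mixing of male and female material would give an intermediate point, which you already intend to genotype.

The negative correlation will mostly reflect the existence of two groups, so it would say little about one gene regulating the other. You only need to know which group each tube belongs to, so that does no harm. A rare XO female could lack both markers, but she would also stand out for follow-up.

Yes, go ahead as planned. I am very confident that you will see two well-separated clusters, and that the plot, backed by your PCR, will be a sound check of recorded sex.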